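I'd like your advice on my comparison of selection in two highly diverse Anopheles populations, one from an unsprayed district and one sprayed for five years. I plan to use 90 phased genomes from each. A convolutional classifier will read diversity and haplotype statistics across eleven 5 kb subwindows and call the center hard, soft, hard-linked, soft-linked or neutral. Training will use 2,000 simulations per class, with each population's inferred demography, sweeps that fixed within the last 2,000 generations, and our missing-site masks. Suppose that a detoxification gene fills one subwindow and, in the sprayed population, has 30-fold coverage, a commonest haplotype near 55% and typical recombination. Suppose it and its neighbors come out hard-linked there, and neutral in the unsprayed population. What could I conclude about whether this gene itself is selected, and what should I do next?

My first reading of hard-linked is that the gene is hitchhiking with a sweep nearby. But the classifier must choose among the five histories it was taught, so I need to ask what else could earn that label.

Poor data seem unlikely with 30-fold coverage and the masks included in training. Typical recombination argues against a cold spot preserving a long haplotype. A population crash after spraying could raise homozygosity, but it would act across the genome, and the fitted demography at least partly covers it.

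Timing is harder to dismiss. At roughly ten generations a year, five years gives 5 × 10 = 50 generations, so a resistance allele could well still be rising. A 5 kb haplotype at 55% is striking in such diverse mosquitoes and fits that history. Yet every training sweep has fixed. At the center of an unfinished sweep, swept and unswept chromosomes coexist, much as they do on the flank of a finished one. The true target could therefore be called hard-linked, along with its neighbors, though studies disagree on how often unfinished sweeps get a linked label.

Could it really be a flank? Yes, 55% fits that too. But then diversity should keep falling toward one side, reaching a nearly fixed core. An unfinished sweep at the gene should instead show homozygosity peaking there and decaying both ways.

I would conclude that recent selection in this region of the sprayed population is likely, but that the calls neither establish nor exclude the gene as its target. I would retrain with recent, incomplete hard and soft sweeps and their linked classes, then rescan the wider region. My one precaution is to confirm on held-out simulations that partial centers can be distinguished from completed flanks.

I expect an ongoing sweep at or near the gene, with moderate confidence, though so young a sweep may be too broad to resolve to one subwindow.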